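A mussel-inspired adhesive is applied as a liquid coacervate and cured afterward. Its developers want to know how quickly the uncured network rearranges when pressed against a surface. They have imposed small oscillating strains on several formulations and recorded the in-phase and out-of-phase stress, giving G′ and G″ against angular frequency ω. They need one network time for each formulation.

Suppose stress relaxes through fast conformational motion, with time τ₀ and viscosity η₀, and slow network rearrangement, with τ₁ and η₁. These molecular assignments are inferred. After a small step strain, the modulus is

G(t) = Σ (ηᵢ/τᵢ)exp(−t/τᵢ).

Under oscillation, this becomes

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²].

To see whether the moduli cross near the slow rate, take ωτ₀ ≪ 1 and write x = ωτ₁. Equality then requires

(x − 1)/(1 + x²) = η₀/η₁.

With η₀ = 0, we get x = 1, the familiar inverse-crossover rule. However, the left side never exceeds about 0.21. Once the viscosity ratio passes roughly a fifth to a quarter, the crossing must therefore move toward the fast rate. Equal viscosities with times of 20 and 600 ms give an inverse crossover near 21 ms.

The developers should thus fit both expressions simultaneously, with shared, nonnegative parameters, and compare formulations by τ₁. They should check that two modes outperform one, that the sweep covers 1/τ₁, and that differences exceed bootstrap uncertainty.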